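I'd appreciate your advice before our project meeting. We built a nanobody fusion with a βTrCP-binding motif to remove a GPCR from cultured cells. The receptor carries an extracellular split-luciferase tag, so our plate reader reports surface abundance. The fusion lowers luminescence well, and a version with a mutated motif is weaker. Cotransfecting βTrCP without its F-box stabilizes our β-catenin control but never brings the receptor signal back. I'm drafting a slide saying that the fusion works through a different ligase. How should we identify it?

Hold that slide, because βTrCP is still a candidate. The truncated protein can protect one substrate while leaving another dependent target suppressed, and extra doses or plates will not resolve that. It might permit lysosomal routing, or its side effects might distort the assay. The cause is unknown and the evidence is limited, so test your fusion directly.

First, express each result as luminescence without fusion divided by luminescence with fusion, using the same treatment and line for both. One means no effect. Run MLN4924 and dominant-negative Cullin1 this way, since rescue by both would implicate an SCF complex.

Put most of your effort into a CRISPR knockout of both βTrCP1 and βTrCP2. Their functions overlap, and knockdown may leave enough to work. Sequence all alleles, subcloning any mixed products. Cells without βTrCP2 may grow poorly. If early cuts give no clones, try the WD40 repeats, bearing in mind that some activity could survive.

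Next, stably return each paralog to its own batch of knockout cells. Your fusion may favor one, much as HIV-1 Vpu relies mainly on βTrCP2 to degrade CD4 and tetherin. A ratio that sinks toward one in the knockout and climbs with add-back establishes the requirement, though it does not prove direct ubiquitination.

Then run both versions of the fusion in the parental line, the knockout, and both add-backs. The intact version should lose its advantage in the knockout and regain it with the relevant paralog. Any activity that both retain suggests an additional mechanism. If the advantage remains, check whether the mutation also disrupts binding to trafficking proteins before blaming another ligase.

Throughout, test several receptor levels, measure total receptor in lysates, and include β-catenin and an unaffected surface protein. If the verified knockout stabilizes β-catenin and your fusion still clears the receptor, begin looking for another ligase.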